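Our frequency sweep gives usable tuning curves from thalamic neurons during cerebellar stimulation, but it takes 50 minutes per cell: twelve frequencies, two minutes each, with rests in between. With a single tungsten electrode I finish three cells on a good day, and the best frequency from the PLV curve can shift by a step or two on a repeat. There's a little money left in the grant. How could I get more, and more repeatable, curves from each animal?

I'd recheck the scoring, shorten and interleave the sweep, then spend the money on more channels.

1. Inspect your phase histograms at every frequency. Cerebellar stimulation can lock thalamic spikes to two opposite phases, often near the best frequency. These cancel in PLV, which could flatten your peak and make it wander. Doubling the phases aligns them, so plot that curve too, checking spike shapes across phase to exclude artifact.
2. Test how short you can go by recomputing your existing curves from 20, 30 and 60 seconds of each block. Check also how quickly firing recovers during rests.
3. If those checks allow, run four passes of 10 seconds per frequency in fresh random order, with 5 second rests. That takes 12 minutes and spreads anesthetic drift across frequencies. Slow cells and the lowest frequencies may need extra passes.
4. Use pairwise phase consistency for both curves, since PLV is biased by spike count. Fit a smooth curve against log frequency and bootstrap the peak across passes. On a broad curve, a shift of a step or two may just be noise, so report the bandwidth too.
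5. Buy a 16 or 32 channel silicon probe long enough for thalamus, provided you have or can borrow the amplifier channels. Several units per sweep is realistic. Let it settle for 30 minutes, and clean it promptly for reuse.

If that's too expensive, tetrodes or a few tungsten electrodes are the cheaper route. Either way, repeat one reference frequency throughout, so you can tell when the animal's state has changed.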